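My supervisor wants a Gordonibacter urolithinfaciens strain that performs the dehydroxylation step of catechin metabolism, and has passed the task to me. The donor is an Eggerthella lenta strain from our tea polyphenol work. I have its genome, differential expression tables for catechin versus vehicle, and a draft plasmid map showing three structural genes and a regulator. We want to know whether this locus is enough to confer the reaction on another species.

The draft map stops too soon. The catechin enzyme needs its accessory set in Gordonibacter, even though that host already makes related enzymes. If I built the plasmid as drawn, I could dismiss the correct locus because I had moved only part of it.

First I will lay the expression values along the chromosome and extend the insert across every neighboring gene that catechin turns on. I will not filter by predicted function. At the dopamine locus, an apparent helicase and an uncharacterized protein are indispensable while the supposed membrane anchor is optional, so names can mislead me in either direction.

Then I will look beyond the induced stretch. Where dehydroxylases sit in tandem, their shared helpers can lie at one end and stay on constantly, appearing unchanged in my tables. Any such block goes in too, taken from this same cluster.

I will retain native regulation and look for the dehydroxylated product by LC–MS/MS, with the donor and a vector-only host as controls. I cannot assume that the dopamine requirements apply gene for gene, so any trimming will start from a working strain and proceed by single deletions.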